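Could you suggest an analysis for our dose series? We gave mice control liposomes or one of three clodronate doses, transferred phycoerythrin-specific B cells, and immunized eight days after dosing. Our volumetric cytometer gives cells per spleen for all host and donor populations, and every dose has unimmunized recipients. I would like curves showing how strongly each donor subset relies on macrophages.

Plot total B cells against dose first, as a separate result. Clodronate can leave that pool depleted despite your wait, pulling every count curve downward without any specific defect. Reports conflict, so check yours.

If it falls, plot 100 × donor subset ÷ total B cells for each spleen, counting CD19-low plasmablasts in both.

Confirm that unimmunized donor frequencies stay level across doses. If their absolute numbers stay level instead, retain counts. If neither does, divide responding counts by each dose's mean unimmunized donor count.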